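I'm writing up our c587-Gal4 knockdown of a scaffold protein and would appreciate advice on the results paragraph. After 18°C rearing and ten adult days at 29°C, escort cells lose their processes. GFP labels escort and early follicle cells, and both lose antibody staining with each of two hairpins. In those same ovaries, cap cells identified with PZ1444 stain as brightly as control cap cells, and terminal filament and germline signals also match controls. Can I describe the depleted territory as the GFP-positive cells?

Yes, that description fits your data. Strong hairpins driven by c587 can also remove protein from cap cells that show no GFP, and cool rearing does not reliably prevent it. That matters when the territory has been inferred from the reporter alone. You measured the target in independently identified cap cells, against the same cell type in controls, in the very ovaries you phenotyped. They retain it, as can happen with a stable protein or weaker hairpins.

Write the paragraph in the usual order. First state that both hairpins deplete the scaffold in escort and early follicle cells, matching reporter expression. Then give the fraction remaining for each cell type, dividing knockdown by control intensity after subtracting background from both. Include a panel in which the cap cell signal is visible. Finally, present the process defects and attribute them to knockdown in the escort and early follicle population.

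Put the temperature schedule in the legend, since the map applies to these hairpins under these conditions. You can write all of this from the images you already have.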